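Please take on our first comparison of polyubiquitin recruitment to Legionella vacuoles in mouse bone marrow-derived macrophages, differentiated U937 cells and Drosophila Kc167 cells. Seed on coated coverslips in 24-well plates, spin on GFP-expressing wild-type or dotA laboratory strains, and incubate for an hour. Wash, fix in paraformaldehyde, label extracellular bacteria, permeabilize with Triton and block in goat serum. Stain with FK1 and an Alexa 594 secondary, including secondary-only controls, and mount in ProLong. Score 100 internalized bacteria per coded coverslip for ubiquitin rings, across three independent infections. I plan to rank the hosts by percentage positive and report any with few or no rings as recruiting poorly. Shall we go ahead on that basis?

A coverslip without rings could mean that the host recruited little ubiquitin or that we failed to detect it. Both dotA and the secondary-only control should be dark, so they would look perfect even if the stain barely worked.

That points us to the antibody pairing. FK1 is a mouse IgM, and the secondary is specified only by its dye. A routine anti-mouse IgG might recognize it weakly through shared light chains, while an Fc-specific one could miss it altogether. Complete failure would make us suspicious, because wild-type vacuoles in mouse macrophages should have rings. A mismatch would thus be easy to catch. But could a working stain still miss rings in just one host? FK1 binds polyubiquitin throughout the cell, and we see a ring only when it outshines the neighbouring cytosol. Three such different hosts need not have equal cytosolic staining, so the same coat could be obvious in one and invisible in another. Secondary-only coverslips would not warn us, because this background comes from FK1 itself.

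That is a risk to check, since laboratories differ on masking in U937 cells and it is unconfirmed in Kc167. We should start with intact cells as planned, but before ranking, compare cytosolic brightness at identical, unsaturated settings and confirm that wild type stands apart from dotA in each host. Where it does, we can score normally. Where bright cytosol obscures the wild-type vacuoles, we should report that recruitment could not be assessed in intact cells, and leave that host out of the ranking.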